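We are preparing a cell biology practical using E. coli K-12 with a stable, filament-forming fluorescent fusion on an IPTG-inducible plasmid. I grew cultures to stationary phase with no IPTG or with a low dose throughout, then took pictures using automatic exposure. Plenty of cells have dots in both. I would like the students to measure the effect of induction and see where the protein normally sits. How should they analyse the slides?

Retake the pictures first, using one exposure that can capture at least a tenfold difference without saturation. Automatic exposure hides brightness differences, and a little leaked protein may form a visible dot, so the percentage of positive cells can match despite very different protein amounts.

Have students record dots per cell, dot size and intensity above background. They should also plot each cell's mean pixel value minus background logarithmically, alongside plasmid-free cells.

Next, dilute each culture into fresh medium, keeping its inducer condition, and image through several doublings. With such a fusion in Haloferax, uninduced stationary cells tend to have several small dots, roughly ten times dimmer than induced foci, which clear within about twelve hours of regrowth. Even mild continuous induction tends to leave one bright, persistent focus, probably an aggregate. That evidence is limited to one fusion and lacks biochemical confirmation, so measure your own ratio and sample much sooner in fast-growing E. coli.

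If bright single dots persist, lower or shorten the induction before presenting any pattern as normal localization.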